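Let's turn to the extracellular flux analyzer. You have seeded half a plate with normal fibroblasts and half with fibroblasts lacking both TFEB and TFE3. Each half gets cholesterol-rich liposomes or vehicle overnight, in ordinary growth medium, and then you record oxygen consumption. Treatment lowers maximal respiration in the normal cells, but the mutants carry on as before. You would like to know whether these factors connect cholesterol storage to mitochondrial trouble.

Most of us would first compare the two drops in respiration and call the mutants protected. But did the cholesterol ever get in? These cells can drink less even when well fed. They may collect less dextran and show no measurable extra cholesterol after liposomes. Not every lab sees this, so check yours.

Before you book the analyzer again, set up a grid of doses and times, with early samples and extra high doses for the mutants. Wash, measure cholesterol per milligram of protein, and subtract the matched vehicle value. That is your load. Use a label to see that the cargo reaches lysosomes.

Now comes the step that matters most. Give each line whatever concentration produces the same load, preferably at several levels. Keep the clock fixed, make sure the vehicle is tolerated, and keep some equal-dose wells.

Measure load again alongside respiration, and fit respiration against genotype, load and their interaction where loads overlap. One curve suggests delivery. Two curves support a role after entry. Without overlap, you cannot yet say.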